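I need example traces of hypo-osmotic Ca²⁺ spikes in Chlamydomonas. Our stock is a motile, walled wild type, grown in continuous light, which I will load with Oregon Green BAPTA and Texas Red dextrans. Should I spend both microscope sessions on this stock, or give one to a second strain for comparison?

Using whatever strain is at hand can mislead if it lacks a structure on which the response may depend. Many laboratory Chlamydomonas lines are wall-deficient, and these can stay flat on hypo-osmotic shock despite responding well to salt, possibly because wall-membrane contacts help with sensing. With such a line I would need a walled control beside it.

Our stock has its wall, however, so that difficulty doesn't arise, and example traces need no strain comparison. I will use it for both sessions, switch rapidly to deionized water containing 50 µM CaCl₂, and count ratio rises above 3% that last at least two frames.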